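Can removing a distraction spoil an assay? Lowering glucose so that it cannot dilute a galactose tracer reportedly leaves fibroblasts with less labelled lipid. Galactose is a poor fuel for them, so they probably lack the resources for synthesis.

Likewise, replacing nutrient agar with plain agar stops fly larvae from fleeing food that contains Erwinia bacteria, which probably need those nutrients to produce repellent cues. In both cases, the thing removed for tidiness was apparently sustaining the system.

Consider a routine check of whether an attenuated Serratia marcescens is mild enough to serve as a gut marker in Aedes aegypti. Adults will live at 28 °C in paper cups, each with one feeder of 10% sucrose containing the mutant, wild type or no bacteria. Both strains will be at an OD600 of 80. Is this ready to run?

This design also excludes a competing supply, and so risks measuring deprivation. Clean water corresponds to the glucose and the agar's nutrients, except that its absence inflates the signal, mortality. A usable marker could be rejected.

With contaminated sugar as the only drink, deaths partly reflect water restriction. Sparse evidence puts the cost near three days of median survival with wild type and twelve with an attenuated mutant, by an untested mechanism. Before starting, fit every cup with a separate sterile water feeder, and add matched cups lacking it for all three treatments. Plate six guts per group at 24 to 48 hours, requiring at least four positives in exposed groups and none in controls.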